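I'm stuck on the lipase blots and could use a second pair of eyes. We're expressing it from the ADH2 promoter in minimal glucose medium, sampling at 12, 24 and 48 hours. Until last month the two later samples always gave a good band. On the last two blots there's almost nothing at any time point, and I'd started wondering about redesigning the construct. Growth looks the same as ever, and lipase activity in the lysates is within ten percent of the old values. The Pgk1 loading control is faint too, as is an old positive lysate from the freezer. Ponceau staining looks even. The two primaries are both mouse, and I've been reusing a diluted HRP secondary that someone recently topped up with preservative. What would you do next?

Make fresh secondary, because the preservative was probably sodium azide, which inhibits HRP. Normal lipase activity and faint controls point to detection, so leave the construct alone.

1. Ask what was added, and discard the reused secondary.
2. Wash your latest membrane in TBST three times for ten minutes, then reprobe for an hour with anti-mouse HRP in azide-free blocker, typically at 1:5,000. Wash and develop, with no stripping needed.
3. If it stays faint, mix a microlitre of secondary stock with ECL reagent in the dark. If it does not glow, try fresh ECL, then another antibody vial.
4. If it glows, repeat the blot with fresh primaries and your old positive lysate.

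A weak 12 hour band is still expected, since glucose represses ADH2.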